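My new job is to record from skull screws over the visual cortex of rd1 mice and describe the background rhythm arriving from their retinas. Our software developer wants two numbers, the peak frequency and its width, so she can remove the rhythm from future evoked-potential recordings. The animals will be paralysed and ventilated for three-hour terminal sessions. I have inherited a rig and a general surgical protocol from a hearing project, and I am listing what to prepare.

Moving the electrode to cortex does not protect me from drugs acting on the retinal source. Urethane is the customary choice for such sessions, but it would hand our developer a deceptively tidy peak near 7-8 Hz, only about 1 Hz wide. I will specify ketamine/xylazine, under which the retinal peak lies at 10-15 Hz, as in isolated tissue, and spans about 5 Hz even with paralysis and ventilation. I must establish top-up timing in unparalysed mice and monitor heart rate throughout. Evidence is sparse, so her filter should stay adjustable until checked in awake animals.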